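Dear student,

A virus particle with no envelope protein can still cling to a lactobacillus, probably because the bacterium grips sugars on its surface. That matters when these non-infectious particles serve as the blank for bacteria engineered to catch the envelope protein. Subtract their considerable binding, and good capture looks poor.

The general point is that a comparator can be labeled inactive while producing some of the very outcome under study. Now to your experiment.

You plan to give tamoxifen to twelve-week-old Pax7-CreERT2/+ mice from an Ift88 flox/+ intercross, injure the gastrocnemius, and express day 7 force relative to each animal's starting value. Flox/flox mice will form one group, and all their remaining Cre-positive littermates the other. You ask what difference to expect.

About two thirds of those remaining littermates will be flox/+, and they are your sticky particles. Deleting a single Ift88 allele in adult muscle stem cells can leave fewer cells ciliated and the muscle less able to regenerate. Expect weaker knockouts, then, but by a misleadingly small margin. We don't know the heterozygote deficit well. If it were half the knockout's, a true gap of 30 percentage points would read as 20, and you could miss it with a small cohort.

The microbiologist can quiet the blank with a competing sugar. You cannot wash away a deletion, so you must change who counts as a control. Use only Cre-positive +/+ littermates, still with tamoxifen, and treat heterozygotes as a separate gene dosage group. Knockouts and proper controls each arrive at one pup in eight, so for ten of each, please plan on about eighty pups.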